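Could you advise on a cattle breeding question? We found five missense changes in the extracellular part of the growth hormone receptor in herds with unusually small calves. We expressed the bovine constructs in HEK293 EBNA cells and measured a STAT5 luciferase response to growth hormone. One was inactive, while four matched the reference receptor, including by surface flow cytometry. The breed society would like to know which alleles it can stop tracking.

Keep tracking all five until you have tested them in other cells. HEK293 EBNA is a protein-production line, and a faulty receptor can reach its surface and signal there while failing elsewhere. More forgiving folding is one possible reason. Catching the inactive allele does not show that the line catches subtler faults.

Use bovine liver-derived cells, since liver is a major target of growth hormone, and confirm in fibroblasts. Give both the reference receptor, empty vector, harmless alleles, a binding mutant and, ideally, a mild folding mutant. If that last control looks healthy, the host cannot clear an allele.

Use the same constructs and timing throughout, with DNA below saturation, and repeat the surface staining. After correcting for transfection efficiency, score each allele within each host as (allele − empty vector)/(reference − empty vector), with cutoffs from that host's controls. Two passes support normal function, two failures indicate damage, and a split remains unresolved.

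This precaution rests on limited evidence from a different receptor. Including your original cells in the same run will show whether the host matters for yours.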